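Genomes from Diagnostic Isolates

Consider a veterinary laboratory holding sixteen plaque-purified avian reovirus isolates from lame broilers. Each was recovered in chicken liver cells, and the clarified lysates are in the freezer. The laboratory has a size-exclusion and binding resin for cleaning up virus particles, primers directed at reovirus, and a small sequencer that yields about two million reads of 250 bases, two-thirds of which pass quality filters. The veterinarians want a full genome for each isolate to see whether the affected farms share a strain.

Most of the RNA in a cell lysate is host ribosomal RNA, and much of it survives virion cleanup. Capto Core 700 captures only molecules smaller than about 700 kDa, so larger host nucleic acids probably remain with the particles. Reovirus-targeted single-primer amplification (R-SPA) then copies host material along with the virus. A field isolate prepared with these two steps alone commonly yields just 1–5% viral reads. A culture-adapted strain may do far better, possibly because of higher titer, which makes it a misleading test of the protocol.

The remedy is to destroy the ribosomal RNA before it becomes cDNA. Combined with the resin, this usually makes more than half the reads viral.

1. Apply two rounds of resin to the clarified lysate, and extract RNA from the material that does not bind.
2. Anneal DNA probes covering chicken 18S, 28S and mitochondrial RNAs.
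3. Cut the hybridized RNA with RNase H, digest the probes with DNase I, and recover the remaining RNA on beads.
4. Reverse transcribe, amplify by R-SPA, and build libraries.

An additional Benzonase treatment offers little.

Next, calculate the reads needed for 200× mean depth, which should put about 30× on each segment.

Raw reads = 200 × 23,500 / (usable read length × passing fraction × viral fraction).

For depleted, plaque-purified isolates, 50% is a reasonable assumption. Each needs about 56,000 reads, so sixteen fit comfortably in this run. Uncharacterized isolates are better budgeted at 10%, or 280,000 reads. At 2%, a single isolate would consume 1.4 million. These planning values come from narrow experience and vary widely, so confirm them by mapping a pilot to host and virus.

Finally, discard host reads and assemble de novo. Look for ten segments adding up to roughly 23.5 kb, and examine the coverage of each, because even very high average depth does not prove completeness. Extra length from divergent, well-supported versions of the same segments suggests mixed strains and may call for further plaque purification or more reads.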